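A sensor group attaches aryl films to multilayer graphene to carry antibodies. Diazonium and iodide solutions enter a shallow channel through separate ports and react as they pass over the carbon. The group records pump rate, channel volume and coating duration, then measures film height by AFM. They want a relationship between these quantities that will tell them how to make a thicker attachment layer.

Height reflects the radicals that graft over the whole run, so begin with their concentration, [R], beside the surface.

Radicals appear at a rate P. Their production also yields iodine, which removes them at a rate k[I₂][R], with k around 10¹⁰ M⁻¹ s⁻¹. Where this loss dominates, balancing the two rates gives

[R] ≈ P / (k[I₂]).

Both P and [I₂] depend on residence time, τ = volume / total flow. At short τ, poor mixing limits production. At long τ, iodine accumulates and can outweigh the improved mixing. Thus [R] can peak in between, and either extreme may leave only a monolayer.

Run duration does not appear in this balance. Extending it supplies more radicals without raising the steady iodine concentration.

The procedure follows directly. Compare equal runs near τ = 0.07, 0.2 and 0.6 seconds, measuring height at one fixed position. Keep the best flow and coat for longer, expecting slow growth after the first layer. The iodine mechanism is inferred and the optimum uncertain, so extend the series until height falls on both sides.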